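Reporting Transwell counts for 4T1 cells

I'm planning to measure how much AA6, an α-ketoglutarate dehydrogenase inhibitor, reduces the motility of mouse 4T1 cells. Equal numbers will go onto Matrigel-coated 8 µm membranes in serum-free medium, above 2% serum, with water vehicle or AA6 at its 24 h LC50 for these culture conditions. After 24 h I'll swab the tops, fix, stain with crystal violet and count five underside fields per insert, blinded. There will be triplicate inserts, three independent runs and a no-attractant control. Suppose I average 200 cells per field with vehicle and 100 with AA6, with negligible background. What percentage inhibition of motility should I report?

The arithmetic gives 1 − 100/200, or 50% fewer cells on the underside. For that to be a wrong measure of motility despite clean controls, something must change the count without changing how well cells move. Equal seeding fixes only the starting number, and the no-attractant control measures only background passage. Neither shows how many cells stayed alive, and swabbing discards the cells that could reveal it.

AA6 is being used at its 24 h LC50 under these conditions, so about half the cells are expected to die during the assay. If the survivors cross exactly as readily as vehicle cells, the expected count is roughly 200 × 0.5 = 100. Killing is therefore large enough to explain the entire difference. Slower division could contribute too, although it should matter less in low serum.

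Timing prevents an exact correction. Cells that cross and die late may remain attached and be stained, while those that die early never cross. Dividing by endpoint survival gives (100/200)/0.5 = 1, or roughly no inhibition, but this cannot exclude a modest real effect.

No percentage inhibition of motility should be reported from these counts. The supportable statement is that AA6 at its LC50 reduced invaded cell numbers by 50%, as expected from cytotoxicity alone. To test for a specific effect, repeat at a concentration or exposure time that leaves viability above roughly 90%, with viable counts in matched wells. Since Matrigel makes this an invasion assay, uncoated inserts or tracking of live cells would address motility more directly.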